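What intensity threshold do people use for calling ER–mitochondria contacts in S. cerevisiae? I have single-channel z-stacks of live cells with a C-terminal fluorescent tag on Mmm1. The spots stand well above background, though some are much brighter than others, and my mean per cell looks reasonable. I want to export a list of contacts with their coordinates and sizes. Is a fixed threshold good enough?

A threshold can find your spots, but no brightness cutoff is known to identify which are contacts. Around 25% of cells with this kind of fusion have Mmm1 foci that are detached from mitochondria and lack detectable partner subunits. They can barely shift the mean while still putting false entries in your list. With one channel, the most you can call them is "Mmm1 foci."

The best fix is to reimage using a C-terminal fusion of endogenous Mdm34 or Mdm12, plus a mitochondrial matrix marker. Cover the full cell depth in 0.2–0.3 µm steps and keep spots that overlap or border the matrix in individual planes, since projections can create false overlap. You can calibrate the allowed distance on spots positive for two subunits.

If you are stuck with Mmm1, add the matrix marker, preferably with another subunit, and verify each spot. State the percentage you discarded and the percentage of cells involved, since the 25% estimate has limited support and your strain may differ. Don't rely on swapping fluorophores, because strays occur with more than one tag.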